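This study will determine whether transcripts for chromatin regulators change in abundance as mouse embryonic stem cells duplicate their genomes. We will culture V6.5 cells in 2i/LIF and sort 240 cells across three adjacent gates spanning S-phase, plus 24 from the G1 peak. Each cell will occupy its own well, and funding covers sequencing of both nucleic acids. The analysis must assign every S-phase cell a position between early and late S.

The conventional approach would run Seurat's CellCycleScoring and retain cells labeled S, which could discard most of our valid sample. G1 is assigned whenever both scores are negative, without positive evidence. We expect it to be the largest class, potentially exceeding half, although zero-centered scores would suggest a quarter. S calls should lie mainly below roughly 40% replication and G2/M calls above roughly 70%, so filtering would also bias the sample toward early S. Default labels will therefore not be used to exclude cells or judge the sort.

We will instead derive markers against measured replication, since lists from other cell systems transfer poorly.

1. Cells will be lysed with carboxylic acid magnetic beads. The supernatant will undergo full-length RNA-seq, and bead-bound DNA will be amplified and sequenced to about four million reads per cell.
2. Reads will be counted in 80 kb bins, widened if coverage is sparse. After correction against the G1 controls, a two-state hidden Markov model will identify replicated bins.
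3. The replication score will equal 100 × replicated bins / analyzed bins, with X, abnormal chromosomes and blacklisted regions excluded. Only cells at 10–90% will proceed, because the extremes are difficult to distinguish.
4. Each gene's log expression will be modeled against this score with a generalized additive model. Markers must pass a false discovery rate of 0.05 and reach 1 TPM in at least 20% of cells. We anticipate a few dozen. Chromatin regulators will be assessed from these same fits.
5. A diffusion map built from the markers will be checked for agreement with the replication score. We will confirm the trajectory in independent mouse embryonic stem cell data, requiring Plk1 to increase along it.

Because evidence for the expected label proportions is limited, we will plot default labels against replication scores in our own cells. We will make no claim that our markers classify all phases, or that default scoring behaves similarly in mixed-phase populations.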